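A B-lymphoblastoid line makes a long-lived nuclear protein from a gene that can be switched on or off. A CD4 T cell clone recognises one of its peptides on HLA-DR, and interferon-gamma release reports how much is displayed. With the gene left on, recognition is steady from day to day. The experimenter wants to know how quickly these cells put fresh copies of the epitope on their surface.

Most people would switch the gene on and time recognition. But class II draws slowly on accumulated protein, so that delay combines building the pool with delivering the epitope, and can last days. To isolate delivery, keep the pool and clear the surface. Although class II is thought to resist brief acid washes, 20 minutes on ice in citrate/phosphate buffer, pH 3.1, can remove its recognition while the cells survive. Neutralise, wash, reculture and fix samples at intervals. Then follow (stripped − background)/(unstripped − background), using antigen-negative cells as background. Few epitopes have been tested, so confirm survival and a start near zero.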